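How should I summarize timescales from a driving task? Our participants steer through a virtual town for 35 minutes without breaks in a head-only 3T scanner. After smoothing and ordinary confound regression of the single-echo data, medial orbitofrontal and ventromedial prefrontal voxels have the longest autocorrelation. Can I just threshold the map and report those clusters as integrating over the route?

Not yet. In smoothed data, dropout regions can carry slow noise that survives confound regression, so thresholding may select your worst voxels. Make a temporal signal-to-noise (tSNR) map by dividing the pre-denoising mean by the temporal standard deviation. Check whether timescale rises as tSNR falls, since experience differs between labs. Then regress timescale on tSNR across those regions. Adjust a second acquisition separately, ideally from different hardware, and correlate the two sets of residuals voxel by voxel. Report the structure they share, noting that anatomy can produce repeatable artifacts too.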